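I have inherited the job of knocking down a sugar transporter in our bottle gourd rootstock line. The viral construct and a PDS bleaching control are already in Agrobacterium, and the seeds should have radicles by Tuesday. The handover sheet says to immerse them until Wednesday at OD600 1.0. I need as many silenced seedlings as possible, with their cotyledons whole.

That 1.0 looks borrowed from leaf infiltration. Over a full day of contact, it could leave me only about a quarter of the silenced plants a thinner suspension would give. I will use 0.4, taking a stock volume equal to final volume × 0.4 / stock OD600. I will simply soak and sow, because density needs settling before I consider vacuum, surfactant or cysteine. The best value is not firmly established, so I will also soak replicate PDS batches at 0.2, 0.4, 0.6, 0.8 and 1.0, counting healthy, bleached seedlings per seed treated.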